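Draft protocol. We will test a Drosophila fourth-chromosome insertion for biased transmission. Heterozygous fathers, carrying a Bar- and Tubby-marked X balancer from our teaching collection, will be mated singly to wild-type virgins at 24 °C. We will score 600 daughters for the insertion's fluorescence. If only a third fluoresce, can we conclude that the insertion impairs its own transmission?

Comments. The design assumes that an inherited stock contributes nothing, but a stock's own peculiarities can generate the signal. Hamster cells used as negative controls can take up particles aimed at a human receptor, probably through their own equivalent. Here the balancer could create a shortage that you would assign to the insertion.

Yours may be FM7-A, an X;4 translocation whose males need an unmarked fourth bearing the X tip and rDNA. Daughters receiving the insertion instead can be underrepresented. Settle that suspicion first.

1. Cross balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters.
2. Score balancer sons. About half should show the marker with an intact balancer, and essentially none with the translocation.
3. If it is translocated, measure transmission using fathers with ordinary X and fourth chromosomes from an unrelated stock, plus your insertion.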